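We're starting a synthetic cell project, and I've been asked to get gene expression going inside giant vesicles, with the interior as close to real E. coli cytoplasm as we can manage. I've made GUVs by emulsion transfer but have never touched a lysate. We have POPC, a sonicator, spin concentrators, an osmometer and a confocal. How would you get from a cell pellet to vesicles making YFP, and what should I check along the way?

Get expression working in a tube, encapsulate at ordinary concentration, then shrink the vesicles osmotically. Cytoplasmic protein levels, around 200 mg/mL, are hard to encapsulate and suppress expression.

Use BL21(DE3) induced for T7 polymerase and harvested in mid-log. Wash and resuspend at 1 mL/g in cold S30 buffer, then sonicate on ice in ten-second bursts, comparing a few total doses. Spin at 12,000 g for ten minutes, incubate the supernatant for 30 to 60 minutes at 37 °C, spin again and freeze aliquots. Expect 30 to 50 mg/mL.

Test one-third lysate with a published energy and amino acid mix and 5 to 10 nM T7 YFP plasmid at 30 °C. Titrate magnesium from 4 to 16 mM, looking for clear fluorescence within two hours.

Add 200 mM sucrose and a red dextran, and transfer through POPC in oil into feeding mix matched with glucose on your osmometer. Include a no-DNA control, and put RNase outside to silence leaked reaction.

Then raise the external osmolarity stepwise, following dextran brightness. Halving the volume doubles salts and NTPs as well as protein, so start with less salt and spin-concentrated lysate. Try 30, 60 and 90 mg/mL in tubes first. Concentrated lysate can yield poorly at standard NTP levels, so test each with one, two and three times the usual NTPs, then retune magnesium. The optimum may differ with T7 and inside vesicles, so check it there too. If synthesis still stops, let YFP accumulate before shrinking.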